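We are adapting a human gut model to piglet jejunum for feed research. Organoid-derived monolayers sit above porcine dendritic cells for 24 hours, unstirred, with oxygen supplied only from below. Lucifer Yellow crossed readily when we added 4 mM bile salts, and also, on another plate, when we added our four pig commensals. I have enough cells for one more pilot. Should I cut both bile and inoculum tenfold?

Spend those cells on testing the two together at your intended inoculum. In human duodenal cultures of this design, bile and commensals can each be destructive while their combination is tolerated. Bile limits overgrowth, and bacteria somehow blunt bile injury. The evidence is limited even there, and pig bile differs in composition, so let this pilot decide whether it carries over.

Keep the dendritic cells and apical hypoxia. Set up 0, 2, 4 and 8 mM bile salts, with one part phosphatidylcholine to four parts bile salt, each with and without commensals. Add sterile aerobic wells at 0 and 4 mM. Alongside dye permeability, collect live/dead images, basal cytokines and viability qPCR for each strain, which will also expose failed inoculations.

A dose passes when its colonized wells stay within replicate variation of sterile, bile-free hypoxic wells for survival and leakage. Damage from either ingredient alone does not count against it. Among passing doses, use the one nearest the fasting concentration for piglets of your age group. Cutting bile tenfold could remove the restraint your bacteria need.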